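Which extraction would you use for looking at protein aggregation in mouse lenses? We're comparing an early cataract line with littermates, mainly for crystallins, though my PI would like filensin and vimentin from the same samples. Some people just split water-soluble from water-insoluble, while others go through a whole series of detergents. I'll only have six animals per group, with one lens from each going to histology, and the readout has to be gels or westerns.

I'd use three fractions: water-soluble, urea-soluble and urea-insoluble. A simple split shows crystallins becoming insoluble, but filensin and vimentin are largely water-insoluble even in healthy lenses, so the urea step helps distinguish normal cytoskeleton from more resistant material. A long detergent series spreads one lens too thinly.

Process each lens separately, with littermates side by side. Remove adhering ciliary tissue but leave the capsule on, because much of the vimentin is in the epithelium. Weigh the lens and homogenise it in 200 µl of cold 20 mM Tris pH 7.4, 100 mM NaCl, 1 mM EDTA and 1 mM EGTA with protease inhibitors. The chelators limit calpain cleavage during extraction. Save 20 µl as total, spin at about 20,000 × g for 20 minutes at 4 °C, and keep the supernatant.

Wash the pellet twice, since crystallin carryover can swamp a small difference. Extract it in 50 µl of fresh buffered 8 M urea with 10 mM DTT for 30 minutes at room temperature, then spin at room temperature. Dissolve the final pellet in 25 µl of SDS sample buffer. Don't boil the urea samples.

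For crystallins, run about 5 to 10 µg of soluble protein on a 15% Coomassie gel, and blot the insoluble fractions for αA and αB. Use 10% gels for filensin and vimentin, keeping membranes whole because fragments may be the earliest change. Filensin is normally processed, so check which fragments your antibody recognises. Within each fraction, load the same proportion of every lens and normalise to its total sample, as equal protein loading can hide increased insolubility.

Practise on spare wild-type lenses to find the linear range. If the final pellet is undetectable, fall back on the two-way split, dissolving the washed pellet directly in SDS. A Triton step is only worth adding if membrane association becomes your question.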